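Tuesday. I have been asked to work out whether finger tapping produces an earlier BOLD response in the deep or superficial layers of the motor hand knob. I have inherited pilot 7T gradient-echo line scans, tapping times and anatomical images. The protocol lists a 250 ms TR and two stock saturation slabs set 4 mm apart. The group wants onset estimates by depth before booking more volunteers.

These time courses come from collapsing a slice onto one axis, so each depth includes whatever the slabs failed to suppress. Thick slabs have gradual edges, and my line could be several times wider than 4 mm. Around a curved knob, that would mix layers and their onsets.

Before fitting anything, I need phase-encoded images at the pilot's timing, with and without saturation. I'll average about ten cross-line profiles and measure half-maximum width, surviving centre signal and the fraction of signal outside 4 mm.

I could step down from +4 mm, overlapping only while the centre holds up. Some scanners need overlap and others don't. Either way, I'd expect 6–9 mm at usable signal, which is too broad here.

I'll therefore request four programmed SLR bands, aiming for about 4 mm. That means a sharp 15 mm pair, 3 mm apart, with time-bandwidth product 19, plus a 120 mm pair set farther back. A cleaner profile doesn't establish better functional sensitivity, so I'll check temporal SNR too. Meanwhile, any pilot onsets remain provisional.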